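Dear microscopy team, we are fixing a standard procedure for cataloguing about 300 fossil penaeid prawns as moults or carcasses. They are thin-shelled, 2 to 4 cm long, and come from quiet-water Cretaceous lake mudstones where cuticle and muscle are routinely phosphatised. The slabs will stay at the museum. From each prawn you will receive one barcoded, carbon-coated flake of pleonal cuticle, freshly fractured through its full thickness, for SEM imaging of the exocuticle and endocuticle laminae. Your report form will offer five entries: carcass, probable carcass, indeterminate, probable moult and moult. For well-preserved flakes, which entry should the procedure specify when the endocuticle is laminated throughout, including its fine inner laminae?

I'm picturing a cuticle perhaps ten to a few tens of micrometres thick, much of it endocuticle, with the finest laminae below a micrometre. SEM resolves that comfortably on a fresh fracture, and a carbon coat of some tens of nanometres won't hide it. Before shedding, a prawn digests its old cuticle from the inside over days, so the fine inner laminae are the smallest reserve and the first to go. I'm assuming, though, that digestion in these prawns goes far enough to leave a visible gap. That picture suits thick-shelled lobsters, and I have no identified moult from this collection to show that it carries over to a small, lightly calcified animal. If little is removed, both kinds of flake would look alike, however good the microscope.

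I can't settle the extent of resorption by thinking about it. Experimental evidence from thin-shelled fossil prawns, which is still slight, is the only basis for saying that their moults can stay laminated right through the fine inner layers. Why is uncertain. A handful of flakes from bodies with and without muscle would make the comparison here. Muscle is the sounder guide anyway, since it leaves with the moulting animal and is routinely preserved in the dead ones from these beds.

I would specify "indeterminate" for fully laminated flakes, as either carcass entry risks taking in moults. The catalogue call should come from the slab, using the presence of muscle or its verified absence from a well-exposed body.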